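A test run under one condition favours the candidates that happen to work best near it.

Pectate lyases, which digest plant cell walls, are ranked by how much they soften injected leaves. Some need acid and others alkali, so a single buffer can make a powerful enzyme look almost inert.

RNA-making enzymes from bacterial viruses are commonly screened in the mildly alkaline buffer developed for the standard enzyme, T7. Some peak sharply in mild acid and risk being discarded, while T7 performs perfectly. In both screens, a poor fit to the buffer passes for poor ability.

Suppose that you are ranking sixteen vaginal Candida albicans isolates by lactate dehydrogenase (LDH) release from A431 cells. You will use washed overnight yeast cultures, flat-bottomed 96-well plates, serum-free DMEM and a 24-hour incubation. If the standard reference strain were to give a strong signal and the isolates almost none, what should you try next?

Here DMEM is the inherited buffer, and the reference, like T7, succeeds without vouching for anything else. Damage requires hyphae. The unusually filamentous reference makes them in serum-free DMEM, but most vaginal isolates barely do, so they could be wrongly logged as harmless. Unlike the lyases, they don't each need their own recipe, because RPMI-1640 supports most of them.

1. Grow about 50,000 cells per well to confluence and serum-starve overnight in RPMI.
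2. Replace the medium with 100 µL of serum-free, phenol red-free RPMI-1640. Serum would add background LDH and cause hyphal clumping.
3. Add 500 yeasts in another 100 µL, giving one per 100 cells.
4. Incubate for 24 hours at 37°C in 5% CO₂. Check for hyphae and intact uninfected monolayers.
5. Subtract uninfected LDH release and express damage relative to the reference, expecting about 10–30%. Rank isolates across independent experiments.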